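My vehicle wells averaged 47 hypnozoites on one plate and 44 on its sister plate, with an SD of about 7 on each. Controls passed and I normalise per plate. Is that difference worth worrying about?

No, that's ordinary variation. The gap of three hypnozoites is about 6%, and counting noise alone gives an SD of nearly 7 at a mean of 45, so your wells are about as tight as they can be. Normalising per plate takes care of the offset, so carry on as you are. I'd only look into it if the gap grew to around 20 to 30% or the same plate in the dispensing order kept coming out lower, which can mean sporozoites are settling or losing infectivity while they wait.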